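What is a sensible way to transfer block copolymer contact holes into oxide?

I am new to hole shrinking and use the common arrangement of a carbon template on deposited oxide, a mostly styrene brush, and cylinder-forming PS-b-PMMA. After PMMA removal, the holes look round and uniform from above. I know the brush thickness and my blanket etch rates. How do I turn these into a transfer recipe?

You still need the thickness of polymer beneath each hole, which can be around ten times that of the brush.

Brush composition alone does not determine wetting. The same treatment can leave spin-on carbon PS-wetting and TEOS oxide PMMA-wetting. PMMA blocks then line the floor, the PS joined to them gathers above, and the cylinder stops on a PS plug tens of nanometers thick. Acetic acid leaves it in place, and the hole still looks open from above.

1. Make blanket coupons of your wall and floor materials, both bare and brushed by your actual process.

2. Apply lamellar PS-b-PMMA at 1.25 times its period L0, anneal, and examine it under an optical microscope. Symmetric wetting favors thicknesses of nL0, and asymmetric wetting favors (n + 1/2)L0, where n is an integer. With PS on top, islands signal a PS-wetting substrate and holes signal a PMMA-wetting one. Hot anneals make the top surface nearly neutral, so compare against bare oxide, which prefers PMMA.

3. Read the two materials together. Given PS-wetting walls, expect a thick plug if the floor prefers PMMA. Making the floor neutral or PS-wetting may largely remove it, but that remedy rests on simulation, so verify it in cross section. These predictions do not cover PMMA-wetting walls.

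4. Measure the residue by cross-sectional TEM after removing the PMMA. This measurement sets your etch, so repeat it whenever geometry, fill or grafting changes.

5. Remove the plug and brush with directional oxygen plasma. Use time = residue thickness / in-hole etch rate, then add overetch. Blanket rates may overstate the rate inside a narrow hole. Make sure enough mask will remain, and then run the fluorocarbon oxide etch.

6. Strip the mask and confirm that the oxide holes are open and the right diameter.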